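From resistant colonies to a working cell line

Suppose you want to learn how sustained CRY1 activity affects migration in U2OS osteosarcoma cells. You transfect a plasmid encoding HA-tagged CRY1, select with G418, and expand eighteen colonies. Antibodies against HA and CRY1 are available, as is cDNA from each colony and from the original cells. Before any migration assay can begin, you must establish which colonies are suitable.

Abundance is an unreliable guide to a protein that represses itself. Added CRY1 suppresses production of both native CRY1 and the PER proteins that shield it from degradation. A functional clone can therefore have tenfold more message yet less total protein than its parent. How often this happens is unknown, but it rules out increased protein as a requirement at any stage.

Instead, confirm full-length HA-CRY1, then assay the target transcript DBP in every positive colony. Choose those with repeatable repression exceeding control variation, and compare independent clones to see whether low protein recurs.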